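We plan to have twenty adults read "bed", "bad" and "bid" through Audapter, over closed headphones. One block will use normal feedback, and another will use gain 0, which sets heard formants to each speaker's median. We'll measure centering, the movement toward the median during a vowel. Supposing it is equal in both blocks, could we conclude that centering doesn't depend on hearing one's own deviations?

Your inference treats a setting as a true zero. Suppression often leaves a remainder, and a response driven by that remainder looks independent of whatever was suppressed. In engineered bacteria, T7 promoters keep expressing even with saturating repressor, so a model that assumes complete shutoff overstates the repression.

Your clamp has a floor too, probably because errors in formant estimation and filtering are large beside natural deviations. Speakers could keep correcting what gets through, and you would wrongly rule out hearing.

In Audapter, gain 0 can leave about half the measured deviation, though that figure comes from one implementation and its audibility is unknown. Record both microphone and headphone signals, and extract formants with an independent offline tracker. For each speaker, divide mean heard distance from the baseline median by mean produced distance, in cents. Do this at 40–60% of the vowel and also at 5–30%, when correction would be starting. Unless heard deviation is negligible from that early window onward, conclude only that the reduction you measured did not detectably change centering.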